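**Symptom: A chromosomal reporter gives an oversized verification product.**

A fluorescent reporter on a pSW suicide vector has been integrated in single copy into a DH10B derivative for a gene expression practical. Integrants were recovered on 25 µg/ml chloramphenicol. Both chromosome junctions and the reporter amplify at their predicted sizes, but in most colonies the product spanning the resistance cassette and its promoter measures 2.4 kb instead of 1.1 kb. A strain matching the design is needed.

**Likely cause:** The extra 1.3 kb is probably host IS10 lodged between the cat promoter and coding region. DH10B can harbour it although the genotype does not say so. Its outward-facing promoters are thought to help cells with a single cat copy withstand the drug. Picking the strongest colonies or tightening selection may therefore enrich the wrong product.

**Confirmation:** Sequence the long amplicon. Expect IS10 some 50 bp before the cat start codon, with the same 9 bp on either side. Check the donor plasmid too.

**Remedy:** Repeat the integration with unaffected DNA, selecting on about 10 µg/ml chloramphenicol immediately and keeping that concentration in liquid culture. Include a plate of the parent strain, and increase the dose only enough to stop its growth. Limit restreaking, or use a recipient verified to lack IS10.

**Caution:** Even under gentle selection, more than half of integrants may carry the element, though this estimate rests on little evidence. Screen plenty of colonies, retain one giving only the 1.1 kb product, and retest it after expansion.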